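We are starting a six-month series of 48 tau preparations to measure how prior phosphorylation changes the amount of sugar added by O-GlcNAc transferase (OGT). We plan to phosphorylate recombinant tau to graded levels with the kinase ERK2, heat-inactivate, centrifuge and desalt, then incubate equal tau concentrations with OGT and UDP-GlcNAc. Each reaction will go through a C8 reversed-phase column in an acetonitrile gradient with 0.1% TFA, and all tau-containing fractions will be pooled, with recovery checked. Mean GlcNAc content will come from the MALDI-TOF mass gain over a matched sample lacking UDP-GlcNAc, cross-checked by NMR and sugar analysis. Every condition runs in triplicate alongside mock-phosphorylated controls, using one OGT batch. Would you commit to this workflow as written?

Your result will be a change in sugar content with increasing phosphorylation, so the test is whether anything besides the phosphates could produce that trend.

Carryover from the kinase step could, if nucleotides inhibited OGT or ERK2 kept working. However, you heat, centrifuge and desalt before adding OGT, and the mock controls share that handling. Heating would worry me for a folded substrate, but tau is known to be disordered and to stay soluble when boiled. If phosphorylation changes how much is lost in the pellet, equalising tau concentrations afterwards corrects the substrate supply.

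The column could create a trend if modified forms eluted differently and you collected only the main peak. You pool every tau-containing fraction and check recovery, which leaves little room for selective loss. As a matter of known chemistry, both O-GlcNAc and phosphorylated serine and threonine tolerate 0.1% TFA under ordinary chromatographic conditions, so the solvent is unlikely to erase either modification.

The mass measurement could confuse phosphate with sugar, since five phosphates weigh about as much as two GlcNAc residues, and intact tau gives a broad MALDI peak. But each sample is compared with its match lacking UDP-GlcNAc, which carries the same phosphate load through the same incubation. That contribution subtracts out. Unequal ionisation or sugar loss in the instrument could still bias the mean, and small shifts may be hard to resolve, but NMR and sugar analysis do not share those weaknesses. A trend created by the spectrometer would show up as disagreement between methods.

Finally, OGT could lose activity over six months, even as a single batch, and imitate inhibition in later preparations. Because mock-phosphorylated controls run alongside every condition, they would fall too, exposing the drift while preserving the comparison. The triplicates will show how small a difference you can trust.

Mean content will not reveal redistribution between sites, but you are asking about the amount added. I am fairly confident that the design separates a real effect from its plausible imitations, and I would commit to it as written.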